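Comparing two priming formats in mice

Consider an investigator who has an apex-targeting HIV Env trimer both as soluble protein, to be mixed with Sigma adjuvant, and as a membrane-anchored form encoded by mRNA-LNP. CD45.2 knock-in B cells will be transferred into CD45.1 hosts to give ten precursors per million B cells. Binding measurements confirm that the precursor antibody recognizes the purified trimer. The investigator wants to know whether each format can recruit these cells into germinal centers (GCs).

Recruitment of rare precursors by soluble apex trimer in Sigma adjuvant can depend heavily on the injection route. A dose that does almost nothing in muscle can prime well from the peritoneal cavity. Giving both formats intramuscularly therefore risks condemning a functional protein. To learn whether the protein can prime, deliver it intraperitoneally and examine the spleen.

1. Confirm the splenic precursor frequency in spare hosts, and immunize 24 hours after transfer.
2. Combine 10 μg of trimer in 100 μL of PBS with 100 μL of adjuvant, and mix for at least 25 minutes.
3. Inject the full 200 μL intraperitoneally, with a 26–27G needle at about 30° in the lower right abdomen. For a same-route comparison, add a separate intramuscular protein group.
4. Give the mRNA group 10 μg in 100 μL total into the thigh muscles, within approved volume limits.
5. Take spleens from intraperitoneal groups and inguinal nodes from intramuscular groups. Use day 8 for early protein priming, day 13 for comparison, and day 42 for persistence.
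6. Express donor cells as a percentage of GC B cells, and verify that they bind the antigen probe but not its epitope-knockout version.

Host GCs do not establish that the apex arrived intact. Accept a negative only after checking epitope-specific serum IgG and an intraperitoneal positive control with about 100 precursors per million. Even by this route, expect weak responses from low-affinity precursors or at frequencies near one per million.

Any ratio between formats compares whole regimens, since route, tissue, effective dose, and membrane anchoring differ. Loss of trimer structure in muscle is an untested explanation for the route effect. The evidence is confined to one formulation in mice and does not predict failure in primates. Pilot both routes for new formulations, and test muscle directly when intramuscular performance is the question.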